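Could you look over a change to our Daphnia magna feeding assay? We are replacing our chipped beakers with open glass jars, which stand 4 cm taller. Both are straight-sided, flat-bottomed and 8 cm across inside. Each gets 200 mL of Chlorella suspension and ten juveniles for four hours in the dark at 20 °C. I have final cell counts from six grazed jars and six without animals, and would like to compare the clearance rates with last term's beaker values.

You can calculate clearance as usual and compare the two sets directly.

A change of container causes trouble when it alters water depth divided by internal diameter. In a deeper, narrower body of water, Daphnia tend to rest more, swim more slowly and clear less, and animal-free controls cannot correct for that. Your jars, however, have the same internal diameter and fill as your beakers. The water is 4.0 cm deep in both, giving a ratio of 0.5. The extra glass is all above the waterline, so there is no need to resize anything or adjust for shape.

For each grazed jar, calculate V × ln(Cc/Cg)/(Nt), where Cc is the mean final control density and Cg is that jar's final density. With a volume V of 200 mL, N of ten animals and t of four hours, this becomes 5 × ln(Cc/Cg) mL per animal per hour. Report the mean and confidence interval with jars as replicates. As with any comparison between terms, confirm that body size, starting food and mixing were alike.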